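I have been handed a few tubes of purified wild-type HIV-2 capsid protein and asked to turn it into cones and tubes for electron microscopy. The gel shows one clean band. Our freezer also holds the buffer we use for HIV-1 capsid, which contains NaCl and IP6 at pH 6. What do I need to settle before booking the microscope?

Particles appear when subunits join into a lattice, and for HIV-2 that depends on the anion. NaCl fails even at 3 M with IP6, whereas 1 M glutamate works within minutes. I also need pH 7.0, since the acidity that gives HIV-1 cones would give me mostly spheres.

So I will incubate 200 µM protein, added last, in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0, for an hour at 37 °C. Results differ between labs, so I will check grids against a parallel NaCl reaction.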